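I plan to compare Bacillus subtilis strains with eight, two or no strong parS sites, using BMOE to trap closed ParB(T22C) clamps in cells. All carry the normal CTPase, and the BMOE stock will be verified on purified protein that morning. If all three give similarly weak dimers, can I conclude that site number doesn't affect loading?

Spoiled reagent would be most people's fear, but your morning test covers it. However, you are sampling just one pool, and a pool that drains fast stays small despite a large inflow. A drug-induced metabolite can even decline inside cells, possibly because they export it. Your pool is closed ParB, probably drained by hydrolysis, so real loading differences would vanish into background.

Expect weak dimers even with all sites present, since much chromosome-associated ParB apparently has an open gate. E78Q blocks hydrolysis and strengthens the band, but closes largely without parS, so neither allele answers your question. Instead, do anti-ParB ChIP-seq with normal ParB, ideally with a spike-in. Subtract background using a strain lacking parS, and integrate over each entire enriched region to compare relative occupancy.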